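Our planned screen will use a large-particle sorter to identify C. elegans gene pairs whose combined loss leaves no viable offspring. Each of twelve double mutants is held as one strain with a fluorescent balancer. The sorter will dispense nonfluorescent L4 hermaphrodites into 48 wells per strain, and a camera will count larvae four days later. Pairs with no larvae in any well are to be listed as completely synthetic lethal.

All 48 wells test a single derivation. The double mutant slx-1; him-6 leaves no viable progeny from nT1 stocks but breeds from hT2 stocks, and our pairs might vary too. Whether the balancer or the genetic background is responsible, extra wells cannot reveal it.

Each zero will first be reported under its stock and balancer. We will then outcross, genotype homozygotes from balancer-free heterozygotes, and compare about ten whole broods with the original stock's, checking whether hatchlings breed. Only pairs giving zero both ways will go on the list.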